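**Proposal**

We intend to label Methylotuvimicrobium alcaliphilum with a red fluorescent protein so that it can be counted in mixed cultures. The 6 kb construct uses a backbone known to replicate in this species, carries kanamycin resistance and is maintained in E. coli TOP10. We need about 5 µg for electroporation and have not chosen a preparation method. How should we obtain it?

**Review**

Moving a plasmid between species raises the question of whether the recipient will accept the donor's methylation pattern. Trouble requires a mismatch between the two. In M. alcaliphilum it arises with DNA from hosts lacking Dcm, or both Dam and Dcm, which can give no transformants, probably because unprotected sites are cut.

Your construct is in TOP10, which has both enzymes. There is no such mismatch, and ordinary purification leaves the marks intact.

Dam⁺ Dcm⁺ E. coli is the right source for this recipient, so use the stock that you have. Grow it overnight with kanamycin, purify the plasmid with a standard column kit at a scale sufficient for 5 µg, and elute in water. Measure the concentration and electroporate that DNA directly, with the customary positive and no-DNA controls.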